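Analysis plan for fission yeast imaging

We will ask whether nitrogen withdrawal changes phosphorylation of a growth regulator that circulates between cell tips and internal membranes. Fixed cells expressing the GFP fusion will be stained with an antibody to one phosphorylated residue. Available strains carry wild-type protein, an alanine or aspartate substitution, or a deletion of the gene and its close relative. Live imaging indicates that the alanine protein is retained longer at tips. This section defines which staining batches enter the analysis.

Tip staining in untreated wild type will not be required. GFP measures total protein, and alanine retention suggests that the phosphorylated form is a transient internal pool. Requiring stained tips could therefore exclude sound batches.

We will first immunoblot wild-type, phosphatase-treated, alanine and aspartate proteins together. If aspartate is detected and the dephosphorylated and alanine forms are weak or absent, it becomes a candidate detection control. Its epitope resists phosphatases, so stained aspartate tips beside blank wild-type tips would argue against inadequate wall digestion.

Wild-type, alanine and deletion cells will each be stained with and without a trafficking block shown to accumulate the fusion internally. Antibody intensity and GFP colocalization will be recorded separately for tips and interior.

After validation, inclusion will require aspartate staining that follows GFP, increased internal GFP-associated staining in blocked wild type, and no comparable increase in blocked negatives. Because support comes from one antibody in plants, independent pilot batches will test these expectations and fix thresholds. The block may itself induce phosphorylation, so blocked samples will serve only as controls.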